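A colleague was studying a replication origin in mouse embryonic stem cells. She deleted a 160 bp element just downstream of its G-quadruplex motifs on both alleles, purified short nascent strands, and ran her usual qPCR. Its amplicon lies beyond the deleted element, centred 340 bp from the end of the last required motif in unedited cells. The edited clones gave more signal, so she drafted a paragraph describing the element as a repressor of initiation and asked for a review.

The conclusion is premature, because her deletion also brought the amplicon to 180 bp from the motif. Even kilobase-long strands produce a peak, and a move this small can roughly double the reading. She should keep her pair for unedited cells and design another, centred 160 bp further downstream, for the mutants. Both then sample 340 bp, and each needs calibrating on its line's genomic DNA. Evidence on the size of this effect is thin, so she should compare several equal distances. Only a consistent excess across them would support repression.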